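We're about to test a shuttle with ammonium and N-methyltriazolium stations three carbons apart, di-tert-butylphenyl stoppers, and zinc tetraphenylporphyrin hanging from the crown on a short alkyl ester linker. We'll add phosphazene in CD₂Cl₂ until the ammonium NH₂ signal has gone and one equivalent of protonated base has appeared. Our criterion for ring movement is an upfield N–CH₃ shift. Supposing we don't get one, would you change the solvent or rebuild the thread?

Incomplete deprotonation would be most people's first suspect, but you will have watched the proton transfer to the base.

I would ask instead where your criterion comes from. An expectation learned on one group makes members of another seem more like that group than they are. In bacteria, borrowed replication speeds predict little excess of origin-proximal DNA in a slow grower, yet the excess can mimic a duplication, probably because copying is slow too.

Your criterion comes from bare crowns, where the vacant triazolium starts with little shielding and gains some when the ring arrives. Your dication probably starts folded, with the porphyrin already shielding that site, since even a short linker can form a turn. Shuttling would then remove more shielding than it adds. By waiting for an upfield signal, you could discard a working switch.

Expect your methyl to go about 0.6 ppm downfield, trusting the direction more than the size. Before changing anything, see whether the triazolium C–H has moved downfield by about 1.5 ppm and its neighbouring CH₂ by 0.7, while the methylenes beside the ammonium have moved upfield by 1.2. That pattern establishes shuttling. THF is likely to give much the same shifts, so spend any further effort on a porphyrin-free analogue, whose methyl should move upfield under the same treatment.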